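Only about one diploid yeast cell in a thousand survives days of Cas9 cutting at repeated sequences. Most survivors lack the Cas9 gene, and are no more altered than after a brief pulse, probably because continued cutting kills. When a procedure is costly, outgrowth favours cells that experienced less of it.

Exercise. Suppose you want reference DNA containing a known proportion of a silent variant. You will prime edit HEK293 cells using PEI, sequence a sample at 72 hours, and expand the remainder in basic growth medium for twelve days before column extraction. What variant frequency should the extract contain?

Solution. The value is assigned before outgrowth, which lets lightly treated cells multiply ahead of the rest. Edited cells, like yeast retaining Cas9, probably bear the greatest cost, here from delivery. Your label would overstate the variant.

Expect the frequency to drop after 72 hours, although the edit is inherited and may be entirely neutral. Sequence every three days until it levels off, and assay the extract itself. Testing the variant's fitness requires isolating edited and unedited cells, allowing recovery, and following a 1:1 mixture for twelve days. For better retention, use a gentler reagent or a selectable integrated editor. Express the latter from the CAG promoter rather than CMV, and rule out weak expression before attributing poor editing to the guide.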